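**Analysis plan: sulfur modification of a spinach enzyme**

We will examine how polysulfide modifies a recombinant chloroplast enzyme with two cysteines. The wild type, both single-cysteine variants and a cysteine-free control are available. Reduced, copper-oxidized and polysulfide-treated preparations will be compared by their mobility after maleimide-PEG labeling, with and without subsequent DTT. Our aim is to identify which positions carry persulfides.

Every assignment will depend first on an aliquot withheld from labeling. Sulfur bridges between subunits can break during PEGylation, allowing a fully crosslinked preparation to mimic a persulfidated monomer. The copper control cannot detect this, since disulfide dimers withstand the reagent.

Unlabeled, PEG-treated and PEG-then-DTT aliquots will occupy adjacent lanes of a non-reducing SDS gel, without boiling. Crosslinking will be calculated solely from the unlabeled lane, as dimer intensity over summed dimer and monomer intensity.

For single-cysteine variants, existing monomer that acquires removable PEG will be scored as a probable persulfide or longer chain. Dimer converted into PEGylated monomer will be scored as a probable labile bridge. Samples lacking the unlabeled lane will remain unresolved between these forms. The wild type will be assessed independently, because its cysteines may pair internally.

Intact masses, with and without iodoacetamide, will cover both monomer and dimer ranges, with an 89 Da gain indicating a trapped persulfide. Because evidence for bridge cleavage is limited, our adjacent lanes will test whether it occurs in this enzyme.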